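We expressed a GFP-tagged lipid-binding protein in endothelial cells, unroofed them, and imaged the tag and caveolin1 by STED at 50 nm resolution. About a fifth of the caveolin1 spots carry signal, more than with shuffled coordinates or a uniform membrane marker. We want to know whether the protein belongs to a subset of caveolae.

The usual test compares overlap with shuffled or uniform signal, but neither reproduces how often caveolae adjoin clathrin. Suppose a fraction f do. Then:

overlap = f × near occupancy + (1 − f) × far occupancy.

A clathrin-rim protein blurs into neighboring caveolae, raising only the first term. A true partner raises both. Either can total about 20%, so you must separate the terms. Label clathrin as a third color in the same sample and score caveolae individually. Require above-chance occupancy beyond roughly 100–150 nm from clathrin edges, varying this unvalidated cutoff.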